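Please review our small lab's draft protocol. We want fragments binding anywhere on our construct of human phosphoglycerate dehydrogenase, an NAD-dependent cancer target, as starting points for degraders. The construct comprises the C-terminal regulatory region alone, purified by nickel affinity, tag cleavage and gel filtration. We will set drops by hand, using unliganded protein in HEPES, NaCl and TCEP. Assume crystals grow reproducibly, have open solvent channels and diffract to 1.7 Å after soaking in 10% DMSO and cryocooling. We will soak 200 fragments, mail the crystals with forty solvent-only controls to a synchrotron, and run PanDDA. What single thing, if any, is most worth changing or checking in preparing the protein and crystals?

Your screen will detect density that departs from the ground state of the crystals, so the main concern in preparation is anything that occupies a pocket in every crystal and makes it look unable to bind fragments.

The obvious candidate for a dehydrogenase is cofactor carried through purification, since tightly bound NAD or NADH can survive both nickel affinity and gel filtration. However, your construct lacks the nucleotide-binding and substrate-binding domains, so a cofactor-stripping step would have nothing to remove. Serine is the other candidate, because it binds the regulatory domain of some bacterial homologs. As I recall, the human enzyme lacks that feedback inhibition, but little depends on this. You add no serine, a weak ligand would wash out, and a well-occupied one would be visible in your ground-state map at 1.7 Å. The same map will reveal ordered HEPES or DMSO.

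Lattice contacts will hide some surface, and a few fragments may bind only in pockets formed between neighboring molecules. Hidden surface would matter if you needed one particular site, but you will accept any, and your open channels give access to the remainder. Hits that depend on a symmetry mate can be recognized during ordinary model building. Binding outside the catalytic site is also no drawback, since a degrader need not inhibit its target.

Solvent exposure and cooling can produce density changes that resemble binding, and hand-set drops add variation between crystals. Your forty solvent-only controls address both and should give PanDDA an adequate background, supplemented by the many soaks in which nothing binds. The crystals already tolerate the treatment. Two hundred fragments may yield only a few hits, but that is a limit of library size.

I see no risk in the protein or crystal preparation that warrants a change or an extra check, so go ahead as drafted.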